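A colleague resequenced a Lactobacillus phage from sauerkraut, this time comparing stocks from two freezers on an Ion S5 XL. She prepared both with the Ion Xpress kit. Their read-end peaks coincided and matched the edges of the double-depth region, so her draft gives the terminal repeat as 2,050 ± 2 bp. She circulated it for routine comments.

Both stocks went through the same library chemistry, so they could lack the same terminal DNA, moving peaks and depth edges inward alike. Either end alone might be roughly 75 bp short, though that size is poorly established.

She should drop the ± 2, call the ends approximate and present 2,050 bp as a likely minimum. To settle it, she should Sanger-sequence virion DNA well past both peaks, using outward primers 150–250 bp inside the repeat. Each terminus immediately precedes the untemplated A where the signal drops by about half.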